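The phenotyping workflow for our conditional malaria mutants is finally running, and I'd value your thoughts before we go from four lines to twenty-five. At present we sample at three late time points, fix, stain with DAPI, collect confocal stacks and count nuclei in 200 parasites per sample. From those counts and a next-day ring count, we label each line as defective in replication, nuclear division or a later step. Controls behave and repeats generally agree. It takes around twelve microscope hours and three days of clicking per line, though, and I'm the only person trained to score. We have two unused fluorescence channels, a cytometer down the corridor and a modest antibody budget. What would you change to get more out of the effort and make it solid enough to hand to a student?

I'd move the first pass to the cytometer and Giemsa smears, and save the confocal for lines that need it. DAPI counts alone can't separate failed replication from unpartitioned DNA. They may also make a failed final division look like a later defect, since one undivided nucleus can hold separate DNA foci. Assuming these are P. falciparum blood stages, I'd work in this order.

1. Measure DNA content by flow. Fix in 4% formaldehyde with 0.0075% glutaraldehyde, permeabilise, treat with RNase and stain with SYBR Green I. Collect about 10,000 infected cells, using singly infected rings as the one-genome reference. Run the next-day ring count by flow too.
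2. Separate arrest from delay. Synchronise to a two to three hour window and add a later sample held with an egress blocker such as ML10 or Compound 2, so mature controls aren't lost. Keep an unblocked culture for reinvasion.
3. Count Giemsa nuclei in 100 schizonts from that sample, noting merozoites and failed rupture. Report DAPI spots separately as foci. The counts should roughly agree in segmented controls.
4. Use the spare channels. I'd choose centrin and tubulin to distinguish centrosome duplication from spindle defects. For lines with normal counts but no rings, swap in GAP45 or MSP1 to assess segmentation.
5. Automate counting foci. Image the same time point and try Cellpose or ilastik in 3D, saving overlays for review. If crowded schizonts segment badly, score blinded crops in broad bins. Use identical bins for both stains, setting the top one from mature controls so it generally requires the final division.
6. Write down the calls beforehand. Low DNA suggests a replication defect, normal DNA with both counts low a segregation defect, and normal values with few rings a later step. Normal DNA with many foci but few Giemsa nuclei suggests a failed final division. Giemsa can merge crowded nuclei, so confirm that call by imaging the nuclear envelope. Record parasite size and allow "earlier growth defect" and "unclear", since sick trophozoites also have little DNA.

Validate this on your four finished lines, rechecking any "later step" calls, then run batches of four or five, with matched uninduced controls, a treated parental control, confirmation of knockdown or excision, and three independent inductions. Your existing scored images make an ideal training set for foci: have the student score 100 parasites blind and review disagreements together before starting new lines.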